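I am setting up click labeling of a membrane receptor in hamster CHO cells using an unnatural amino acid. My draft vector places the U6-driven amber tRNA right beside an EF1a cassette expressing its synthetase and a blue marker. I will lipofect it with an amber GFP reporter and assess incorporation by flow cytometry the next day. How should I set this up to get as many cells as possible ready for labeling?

Move the tRNA onto its own plasmid, with no Pol II cassette, and co-transfect everything else. A strong promoter like EF1a can depress Pol III output from the same molecule, costing you most of your suppressing cells whether the genes run in tandem or face each other. Blue fluorescence and the intensity of the remaining GFP-positive cells may give no warning. This is unconfirmed for your CHO system, so compare both designs at equal tRNA gene copies and choose by the GFP-positive share of all live cells.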